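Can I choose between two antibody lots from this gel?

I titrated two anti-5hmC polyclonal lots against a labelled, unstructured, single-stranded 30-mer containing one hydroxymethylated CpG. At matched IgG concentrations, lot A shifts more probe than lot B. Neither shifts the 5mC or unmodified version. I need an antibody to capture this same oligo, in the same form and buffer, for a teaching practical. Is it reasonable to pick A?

Yes, pick A. Extra controls become necessary with duplex DNA, where an antibody may recognize hmC opposite mC or hmC but largely miss it opposite plain C, despite showing no 5mC cross-reactivity. Your oligo is single-stranded in both the test and the practical, so there is no opposing cytosine to influence binding. The ordinary reading therefore holds. Your 5mC and unmodified probes establish specificity, and the titration identifies the stronger lot. Calculate shifted/(shifted + free) for each lane and start your capture at a concentration where A approaches its plateau.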